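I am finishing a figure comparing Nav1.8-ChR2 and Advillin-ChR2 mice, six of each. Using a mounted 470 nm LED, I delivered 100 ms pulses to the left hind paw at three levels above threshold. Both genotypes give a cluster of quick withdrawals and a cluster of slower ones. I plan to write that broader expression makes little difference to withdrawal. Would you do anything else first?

Yes, test a slow ramp too. Pulses synchronize afferents, which can mask a genotype difference.

Increase the light linearly over 15 s, stopping when the paw lifts. Set the slope so your faster genotype responds at approximately 1–2 s, and apply it to all twelve mice. Counterbalance at least seven ramps each with pulses, keeping nonresponses as censored.

Then compare per-mouse medians and coefficients of variation (SD/mean), because one genotype may be far less consistent from trial to trial. Separation is not guaranteed, but your present data support a claim about pulses only.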